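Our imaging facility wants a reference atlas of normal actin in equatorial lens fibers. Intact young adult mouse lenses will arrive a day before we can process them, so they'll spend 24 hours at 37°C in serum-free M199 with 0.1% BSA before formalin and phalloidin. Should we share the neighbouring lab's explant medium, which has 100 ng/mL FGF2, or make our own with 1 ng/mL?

Best answer: You'd be using one of these as a holding medium, but the first was designed to make cells change. Living tissue responds to a signal whatever your reason for adding it, and if every specimen responds alike, the consistency makes the artifact look like anatomy.

In intact lenses, FGF2 suppresses protrusions at the fiber bases. Just 5–25 ng/mL takes this beyond maintenance and packs the tips more closely. Effects at 100 ng/mL are an extrapolation, but I'd expect tidy, compressed tips with few lamellipodia. Your atlas could then omit a real feature, since fibers that are reversing their curvature normally extend lamellipodia posteriorly.

Make your own. About 1 ng/mL keeps these fibers near normal for 24 hours, and takes only 10 µL of 1 µg/mL stock per 10 mL. Keep that small amount in, because leaving it out deforms the packing and adds stress fibers.

Near normal may still mean somewhat fewer lamellipodia, and the dose rests on largely qualitative observations. Ask your supplier to fix a few lenses at dissection, and align those with your cultured ones at the fulcrum. If either the smooth hexagons or the lamellipodia differ, compare 0, 0.5, 1 and 5 ng/mL and use the nearest match.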